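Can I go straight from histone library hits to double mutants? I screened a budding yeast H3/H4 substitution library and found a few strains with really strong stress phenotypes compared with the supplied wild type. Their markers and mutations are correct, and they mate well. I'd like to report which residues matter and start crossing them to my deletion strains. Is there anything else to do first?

Yes, check ploidy and remake the mutants. These stocks can turn diploid and still mate, producing triploids whose dead spores resemble synthetic lethality. Before crossing, compare their DNA content with known haploids and diploids by flow cytometry.

Even striking phenotypes can vanish or intensify in a new strain, and reassaying your stock won't reveal that. Integrate each allele into a fresh haploid, cross in the second H3-H4 deletion, and build the wild type identically. Credit the residue once several independent haploid isolates show the phenotype and it segregates with the allele.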